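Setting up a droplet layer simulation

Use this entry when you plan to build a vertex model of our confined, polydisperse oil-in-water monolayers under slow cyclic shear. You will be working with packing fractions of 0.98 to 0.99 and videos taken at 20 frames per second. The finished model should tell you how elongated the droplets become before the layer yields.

1. Record packing fraction φ and droplets per area ρ for each video, because yielding shifts with packing.
2. Graph the fraction of quasistatic shear stored as shape change against elongation along the shear. Take the elongation at 0.5 as your target, since it marks yield.
3. Fit α in the edge-flip length ℓ = α√((1−φ)/ρ) to that target. Anticipate about 4, because Princen's α ≈ 2, which represents touching junctions, follows the trend but misses the values.
4. Keep ℓ√ρ under 0.3 to avoid failing runs. For α = 4 this computes to φ above about 0.995, so our samples may reach the limit before they are matched.

Why does the model need a longer cutoff? Nobody knows yet. Contacts still look flat just before a swap, so friction or an instability might collapse them early. Alternatively, junctions could meet between frames while the fit compensates for other model errors. Much faster imaging would help distinguish these. Until then, log α as a calibration and flag any fit stopped by the limit.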